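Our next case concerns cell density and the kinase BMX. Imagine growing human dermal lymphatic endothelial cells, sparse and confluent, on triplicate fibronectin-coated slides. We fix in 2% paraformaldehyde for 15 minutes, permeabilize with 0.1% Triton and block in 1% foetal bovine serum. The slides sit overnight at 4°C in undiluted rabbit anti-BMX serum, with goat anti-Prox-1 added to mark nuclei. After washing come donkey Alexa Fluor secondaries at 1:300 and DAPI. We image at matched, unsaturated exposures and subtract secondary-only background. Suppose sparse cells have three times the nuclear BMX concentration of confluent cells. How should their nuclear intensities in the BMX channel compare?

We would expect a threefold difference if nearly all the nuclear fluorescence came from BMX. Could other binding contribute enough to matter? Undiluted serum contains roughly 10 mg/ml IgG, a thousand or more times the usual concentration of a purified primary antibody, and most of it is not directed against BMX. Overnight, after a light block, it is likely to stain proteins throughout the cell. Our secondary-only slide contains no rabbit IgG, so subtracting it leaves this staining in place.

Sharing that background does not protect the ratio. If the specific signals are 3 and 1, and we add an illustrative 5 units to each, we measure 8 against 6, or about 1.3-fold. The background may also vary with cell spreading.

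We should titrate the serum, starting around 1:100 to 1:2,000, against matched pre-immune serum and BMX-depleted cells. With it undiluted, we expect sparse nuclei to be much less than three times as bright as confluent nuclei, and possibly indistinguishable from them.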